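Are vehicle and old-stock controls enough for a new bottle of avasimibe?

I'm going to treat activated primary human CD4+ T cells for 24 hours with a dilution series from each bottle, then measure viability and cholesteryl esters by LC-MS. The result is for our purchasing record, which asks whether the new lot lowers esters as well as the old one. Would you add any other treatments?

No, your design covers it. Extra treatments become necessary when someone uses avasimibe to argue that a change in these cells, such as slower proliferation, is caused by reduced cholesterol esterification. The drug also suppresses glucosylceramide synthase, leaving less hexosylceramide and more ceramide in the plasma membrane, so that argument calls for measuring both lipids and comparing with pactimibe and eliglustat.

Your record asks only whether the new lot lowers esters, and you are measuring esters directly. You aren't assigning a cellular response to a pathway, so the answer stands whatever happens to sphingolipids. Neither additional inhibitor would help you decide whether to keep the bottle.

Test the two lots on the same donor's cells, with equal solvent concentrations and replicate wells. Normalise esters to your internal standard and to cell number or protein, then express them relative to vehicle. If the dose responses agree within your usual tolerance and viability is comparable, accept the lot. If they don't, repeat with freshly made stocks and take any persistent difference to the supplier.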